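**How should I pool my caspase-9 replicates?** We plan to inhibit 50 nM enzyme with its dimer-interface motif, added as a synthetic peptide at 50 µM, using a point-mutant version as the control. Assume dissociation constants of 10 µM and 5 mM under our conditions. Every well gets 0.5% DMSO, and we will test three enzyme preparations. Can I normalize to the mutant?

**Best answer.** Solvent inhibition is the usual concern, but your DMSO is matched throughout.

Your baseline does rely on one substitution making a binder inert, and weakened binders still fill a site when concentrated enough. Fused to caspase-9, a point-mutant motif can inhibit completely, probably because the linker holds it beside its target. Strongly dimerizing forms may even grip it harder, so fusions are safer with scrambled controls.

Your peptides, however, are free in solution. At one hundredth of its dissociation constant, the mutant occupies about 1% of sites, against about 83% for the native motif.

Keep your control. Divide the native-peptide rate by the mutant-peptide rate within each preparation, then report the mean and spread of the three ratios.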